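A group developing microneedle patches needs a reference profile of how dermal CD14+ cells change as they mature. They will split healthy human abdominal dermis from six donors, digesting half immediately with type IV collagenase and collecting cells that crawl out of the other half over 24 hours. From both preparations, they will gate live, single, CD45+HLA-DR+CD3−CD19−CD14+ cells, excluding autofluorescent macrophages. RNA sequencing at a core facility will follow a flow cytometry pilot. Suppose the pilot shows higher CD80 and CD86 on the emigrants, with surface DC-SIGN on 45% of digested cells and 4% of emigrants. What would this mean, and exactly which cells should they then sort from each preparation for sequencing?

Higher CD80 and CD86 with lower DC-SIGN is the familiar pattern of dendritic cell maturation, so it is tempting to read the preparations as one population before and after. Yet digestion samples cells whether or not they can move, while emigration collects only those that leave. The same numbers would arise if DC-SIGN-positive cells simply stayed in the tissue.

Enzymatic damage is one competing explanation, but cleavage would lower DC-SIGN on the digested cells, which is the wrong direction. It might exaggerate the CD80 and CD86 difference, though type IV collagenase is comparatively gentle on surface markers. Donor variation is controlled by splitting each sample.

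Selective emigration is much harder to dismiss. Excluding autofluorescent macrophages does not make the CD14 gate uniform. It still contains CD1c-negative, monocyte-derived macrophage-like cells, which tend to express DC-SIGN, and CD1c-positive cells that are more like dendritic cells and more likely to emigrate, although findings on which subset leaves vary between laboratories. A shift towards the latter could produce both the fall from 45% to 4% and higher costimulatory markers. True downregulation may contribute, but nothing in the pilot separates it from selection. Sequencing the whole gate would risk labelling differences between cell types as maturation genes.

The comparison therefore needs an identity marker that persists through activation. DC-SIGN, CD80 and CD86 are unsuitable because they are the very features that may be changing. CD1c is steadier and, with CD11c, defines a reasonably matched population on both sides. Even then, the profile will include the effects of 24 hours in culture.

The pilot probably reflects selective emigration in large part, with DC-SIGN-positive macrophage-like cells staying behind, although this is unproven and maturation may contribute. Add CD1c and CD11c to the existing gate, and sort CD14+CD1c+CD11c+ cells from both preparations, regardless of DC-SIGN, excluding CD1c-negative cells. Compare them within donors, and describe the result as maturation associated with emigration and culture.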